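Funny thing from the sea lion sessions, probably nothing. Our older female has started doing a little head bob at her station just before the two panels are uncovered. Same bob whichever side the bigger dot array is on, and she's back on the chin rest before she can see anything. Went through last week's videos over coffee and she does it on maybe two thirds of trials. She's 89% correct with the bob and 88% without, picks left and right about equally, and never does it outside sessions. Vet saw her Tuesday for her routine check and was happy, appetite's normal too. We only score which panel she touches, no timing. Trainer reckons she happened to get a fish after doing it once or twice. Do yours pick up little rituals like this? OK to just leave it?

Yes, leave it. Little rituals like this are common in trained animals, sea lions included, and your trainer is very probably right. It's classic superstitious behaviour: a bob happened to precede a fish, and since she gets nearly nine trials in ten right, it keeps appearing to pay.

You've already checked what matters. It's the same for both sides, she's back on the rest before she sees anything, and her accuracy is unchanged, so it isn't affecting what you score. Trying to train it out would be more likely to unsettle her stationing than to gain you anything.

Just keep uncovering the panels once she's settled on the chin rest, as you do now, and save a clip for talks.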